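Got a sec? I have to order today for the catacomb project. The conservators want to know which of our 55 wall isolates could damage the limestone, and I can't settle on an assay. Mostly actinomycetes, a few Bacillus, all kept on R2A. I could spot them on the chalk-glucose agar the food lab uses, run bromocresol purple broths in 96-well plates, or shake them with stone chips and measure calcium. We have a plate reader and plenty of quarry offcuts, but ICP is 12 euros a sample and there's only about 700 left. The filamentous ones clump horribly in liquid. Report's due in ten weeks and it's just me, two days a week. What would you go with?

I'd use chalk agar, both with glucose and sugar-free, then confirm the best on stone chips. Clumping doesn't matter on plates, and bromocresol purple only shows acidity.

Order R2A, glucose, precipitated calcium carbonate and about 100 dishes. Use R2A as one base, since everything grows on it, with 1% glucose and a thin 5 g/l chalk overlay. Also get ingredients for minimal agar (per litre, 0.5 g asparagine, 0.5 g K2HPO4, 0.2 g MgSO4·7H2O, 0.01 g FeSO4·7H2O, 2 g chalk, 10 g agar). Pour it with and without 5 g/l glucose, since sugar can suppress clearing by cave Streptomyces on this base, and your actinomycetes may behave similarly. Spot four isolates per plate in duplicate and read weekly for four weeks.

Then shake ten positives and two negatives with sterile, matched chips for three weeks, in triplicate, using the chalk-free broth version of each positive's best medium and three uninoculated controls per medium. That's at most 45 ICP samples for 540 euros, so book the slot now. If supplies eat into that, use a colorimetric calcium kit on your reader.

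Tell the conservators this ranks dissolving potential, since negatives can still stain or penetrate stone.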